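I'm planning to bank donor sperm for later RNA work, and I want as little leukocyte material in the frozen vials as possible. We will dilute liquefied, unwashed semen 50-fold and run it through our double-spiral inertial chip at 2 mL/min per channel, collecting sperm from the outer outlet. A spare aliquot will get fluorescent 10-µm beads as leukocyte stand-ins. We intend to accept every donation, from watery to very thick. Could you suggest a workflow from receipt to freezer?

Build the workflow around viscosity, because thick donations need about four passes. In this chip, highly viscous semen sends most 10-µm beads out with the sperm on the first pass, even at your dilution. The sperm focus normally, so a good yield could lead you to freeze a barely cleaned sample.

1. Measure the dripping thread after liquefaction. Up to 2 cm is low viscosity, 2–4 cm is intermediate, and over 4 cm is high.
2. Give low-viscosity donations one pass.
3. Give highly viscous donations four, reloading the outer output and discarding the inner output each time. Separation recovers after the first one or two passes, and nearly all the beads are gone by the end.
4. Try that schedule first for intermediate donations, checking bead carryover.
5. Allow for 50 mL shrinking to about 3 mL, which must exceed your dead volume.

Whether real leukocytes follow the beads in unwashed semen isn't established, so describe the spare aliquot's result as bead removal in the bank's records. Enter sperm recovery beside it, and send thick donations for freezing only after pass four.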